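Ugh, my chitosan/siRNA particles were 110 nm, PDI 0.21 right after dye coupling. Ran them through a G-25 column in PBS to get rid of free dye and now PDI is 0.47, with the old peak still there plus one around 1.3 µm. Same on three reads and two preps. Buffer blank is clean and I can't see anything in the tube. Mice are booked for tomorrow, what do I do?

Desalting into PBS has most likely aggregated some of them, so don't inject those preps as they are, but filtering may rescue them. Chitosan loses most of its charge above about pH 6.5, phosphate and salt encourage clumping, and resin contact may contribute. A reproducible peak with a clean blank is real, and micron aggregates can be invisible yet lodge in the lungs after intravenous dosing.

Pass one prep through a small sterile 0.22 µm PVDF syringe filter now. DLS exaggerates large particles, so much of your material may still be at 110 nm and should pass. Size immediately and again after tomorrow's expected holding time, since chitosan may clump again in PBS. Calculate doses from the filtrate's measured siRNA content and check that the volume is permitted. Run a quick gel, because neutral pH can also loosen the RNA. Free siRNA should appear only with heparin.

As a backup, make a fresh batch today and run it through a new G-25 column equilibrated in 5 to 10 mM sodium acetate, pH 5.5, with 5% glucose for tonicity. A small, slow injection of such a weak buffer is generally tolerated, but confirm that your protocol covers it. Pool just the leading particle fractions, then filter and check as above.

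While the column equilibrates, dilute any leftover precolumn material into PBS and into acetate/glucose, and read both after 15 minutes. If only PBS gives the big peak, use acetate/glucose. If neither does, suspect the column and measure a blank eluate for shed resin, which a bottle blank would miss. More washing fixes shedding. If the column itself is clumping the particles and filtering loses too much, dialyze against acetate/glucose overnight instead.

If filtering fails and you can't remake them, exchange the other prep into the acidic buffer, spin at about 2,000 g for five minutes, and repeat the checks on the supernatant.

I'd go ahead if tomorrow's sample is near 110 nm or somewhat smaller, with PDI below about 0.3, no micron peak, bound RNA and a known dose. Otherwise, move the mice, as the biodistribution would be hard to interpret. Use the same vehicle for controls, dilutions and catheter flushes. For later batches, labeling and purifying the chitosan before assembly removes this column step altogether.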